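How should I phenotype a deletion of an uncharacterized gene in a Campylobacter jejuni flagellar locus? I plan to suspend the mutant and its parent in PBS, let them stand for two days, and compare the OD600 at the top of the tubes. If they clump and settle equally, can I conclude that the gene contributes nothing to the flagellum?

Best answer: A strain with partly impaired flagella can settle like its parent under some conditions. The NCTC 11168 cjridA knockout, grown on Mueller-Hinton (MH) agar, reproducibly settles less at 24 hours in MH broth with 0.002% Tween-20. Anecdotally, PBS, plain MH and a 48-hour reading all miss this.

Make that detergent broth and a 24-hour reading your default. Prepare 5 mL at OD600 1.0 in glass tubes and remove the top 1 mL for a starting reading. Leave the rest undisturbed in air at room temperature, read the top 1 mL again, and calculate the percentage drop. Include the parent and an aflagellate pseC mutant.

The recipe isn't established for other mutants, so also split all three strains among PBS, plain MH and MH with Tween-20, reading separate tubes at 2, 6, 24 and 48 hours. Keep a plain medium if it separates mutant from parent. Confirm a detergent-only gap by complementation. If no gap appears, use microscopy and motility tests, including MH agar, before dismissing the gene.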